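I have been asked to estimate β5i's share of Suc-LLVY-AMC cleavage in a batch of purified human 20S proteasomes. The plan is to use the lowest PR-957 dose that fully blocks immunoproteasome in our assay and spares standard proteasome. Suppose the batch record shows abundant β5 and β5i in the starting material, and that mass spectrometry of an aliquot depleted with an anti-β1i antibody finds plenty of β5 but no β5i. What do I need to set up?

The dose would need another look if this batch contained β1–β2–β5i particles. Those take more PR-957 to inhibit fully than the other β5i subtypes, and any activity they retained would be counted as standard.

The depletion answers that question. Particles with β1–β2–β5i have no β1i for the antibody to catch, so they would have stayed behind and shown up as β5i in the depleted aliquot. Only β5 remains there. The β5i in this batch therefore travels with β1i, in immunoproteasomes or β1i–β2–β5i intermediates, and the usual dose covers both. I have no reason to prepare an extra reference subtype, and pushing the concentration up would only risk inhibiting standard β5.

I'll pre-incubate matched portions of the undepleted batch with vehicle or PR-957, add peptide, and take background-subtracted initial rates. The β5i share is (vehicle rate − treated rate) / vehicle rate, and the rest belongs to standard proteasome. I'm going ahead with the planned dose.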